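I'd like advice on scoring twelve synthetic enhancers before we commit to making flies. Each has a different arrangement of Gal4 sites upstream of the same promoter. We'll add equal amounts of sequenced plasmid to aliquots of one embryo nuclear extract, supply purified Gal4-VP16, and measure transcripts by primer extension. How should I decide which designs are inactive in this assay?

You'll be interpreting a lack of output, so ask whether the thing that produces it could differ between samples. In transgenic animals it can. A line may lose or alter its target cells and look silent even with a functional enhancer, which is why dark lines need an independent cell marker.

That requires a living population that can die or develop differently in each line. Your reactions contain no cells, and each starts with the same transcription machinery from a single extract, so there is no population to verify.

Use the ordinary comparison. Run each design in triplicate, with and without activator, beside a promoter-only plasmid and a known responsive template. Provided that the responsive template works, report designs that don't rise above the promoter-only level as having no detectable activity under these conditions.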